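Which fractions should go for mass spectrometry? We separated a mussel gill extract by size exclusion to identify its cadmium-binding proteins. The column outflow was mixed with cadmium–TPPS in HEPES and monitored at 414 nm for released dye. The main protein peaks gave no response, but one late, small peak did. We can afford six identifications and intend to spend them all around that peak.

Repeat the run with SDS in the reagent before choosing. Proteins can capture released TPPS and shift its absorbance toward the cadmium complex at 432 nm, so your silent fractions may contain binders.

Separate without detergent, then merge the outflow with 2 µM TPPS, 6 µM cadmium sulfate and 0.1% SDS in 50 mM HEPES–NaOH, pH 8.0. SDS suppresses the capture. Because merging dilutes it, check that cadmium-free dye mixed with protein still peaks at 414 nm at your flow ratio. Choose from the new trace, and collect those fractions in a reagent-free run.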